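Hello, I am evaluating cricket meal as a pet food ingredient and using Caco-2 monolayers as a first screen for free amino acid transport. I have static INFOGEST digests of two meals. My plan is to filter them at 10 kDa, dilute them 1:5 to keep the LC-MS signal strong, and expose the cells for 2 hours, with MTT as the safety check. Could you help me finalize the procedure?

Change the filter to 3 kDa and start at 1:10. Even at 1:10, 10 kDa filtrates can open the barrier while MTT stays normal, so leakage would masquerade as amino acid absorption. The tighter filter generally prevents this, but 1:5 suits only some foods.

Prepare a water digest too. At 4°C, clarify everything at 4,500 × g for 10 minutes, then ultrafilter at 4,000 × g for 60 minutes. Check amino acid recovery, pass through 0.22 µm, and freeze at −80°C.

The usual diluent, serum-free DMEM without phenol red, contains amino acids that may mask yours. A simpler buffer needs its own barrier validation, especially if it is low in calcium.

Published experience is mixed, so pilot each meal for 2 hours. Measure transepithelial electrical resistance before and after, and compute 100 × (treated after/before) / (diluent-only after/before). Require this and viability to reach 80% of control. A failing water digest implicates digestive fluids, whereas failure of the meal alone implicates its components. Either way, dilute further.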